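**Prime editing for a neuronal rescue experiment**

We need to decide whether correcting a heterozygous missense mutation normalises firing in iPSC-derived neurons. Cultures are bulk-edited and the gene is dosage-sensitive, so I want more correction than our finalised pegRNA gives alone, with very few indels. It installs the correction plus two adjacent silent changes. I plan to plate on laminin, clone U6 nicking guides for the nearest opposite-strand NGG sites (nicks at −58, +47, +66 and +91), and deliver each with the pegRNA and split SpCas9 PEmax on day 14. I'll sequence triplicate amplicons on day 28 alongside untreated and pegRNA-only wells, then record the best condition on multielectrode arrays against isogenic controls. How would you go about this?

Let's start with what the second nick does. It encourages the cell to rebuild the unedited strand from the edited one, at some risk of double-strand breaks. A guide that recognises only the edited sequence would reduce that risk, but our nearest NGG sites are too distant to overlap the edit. Does that exhaust the sites this editor can use? SpCas9 also recognises NAG weakly, which is why off-target searches include it, and we have only looked for NGG. A weak nick might still help over two weeks. If its guide covered our three changed bases, it should act mostly after editing, whereas all four listed guides can nick unedited DNA, including the healthy allele. In a dosage-sensitive gene, that selectivity is worth a sequence search and a few oligos, even though a given NAG guide may prove inactive.

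I would scan the opposite strand of the edited sequence for NAG sites where the edit creates the PAM or falls in the protospacer, ideally within about ten bases of the PAM. We should test any we find alongside the four NGG guides, keeping the same pegRNA and editor. Because an inactive guide also looks clean, each must beat the pegRNA-only wells on correct, indel-free reads. Of those with acceptably few indels, we record the one with the best correction-to-indel ratio.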